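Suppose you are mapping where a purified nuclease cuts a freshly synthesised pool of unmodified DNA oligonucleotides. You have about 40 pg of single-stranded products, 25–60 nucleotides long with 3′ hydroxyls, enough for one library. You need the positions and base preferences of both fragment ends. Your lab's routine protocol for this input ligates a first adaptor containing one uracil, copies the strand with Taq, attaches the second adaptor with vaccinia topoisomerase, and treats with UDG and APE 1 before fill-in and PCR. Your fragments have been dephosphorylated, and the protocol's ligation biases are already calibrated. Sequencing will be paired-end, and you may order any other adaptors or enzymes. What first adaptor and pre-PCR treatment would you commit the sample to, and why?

With only one library available, follow a fragment through the protocol and ask where either end could be lost. Its 3′ hydroxyl joins the first adaptor, so that junction records one end. Taq then copies to the fragment's 5′ end, and the second adaptor marks that position.

The uracil treatment deserves a pause. UDG removes uracil wherever it finds it in DNA, and APE 1 cuts the resulting site. In old or damaged material, this could destroy or shorten inserts and distort the apparent base preferences. Your oligonucleotides are fresh and unmodified, however, so internal uracil should be rare. The intended adaptor site should be essentially the only target.

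Taq also tends to add an untemplated A, but this sits on the copy and belongs to the expected adaptor junction, which routine trimming should handle. Its occasional substitutions are unlikely to move mapped ends. Vaccinia topoisomerase needs a 5′ hydroxyl on the acceptor, and dephosphorylation has supplied that. Paired reads will span these short inserts completely.

Ligation preferences could certainly resemble nuclease preferences, but you have calibrated them for this chemistry. A different adaptor or treatment would make your sample differ from that calibration, while risking 40 pg on an unfamiliar procedure.

One source of ends remains that the calibration would not cover. Chemical synthesis leaves some truncated molecules, particularly ones missing their 5′ portions, and these could be mistaken for cleavage products. Changing the adaptor would not distinguish them, whereas seeing the starting pool would.

I would commit the sample to the routine single-uracil adaptor, followed by UDG and APE 1 before fill-in and PCR, and apply your existing bias correction. As the one precaution, process a similar amount of undigested pool alongside it to identify ends that were already present. I am confident in that choice of chemistry, though recovery from so little DNA is never guaranteed.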